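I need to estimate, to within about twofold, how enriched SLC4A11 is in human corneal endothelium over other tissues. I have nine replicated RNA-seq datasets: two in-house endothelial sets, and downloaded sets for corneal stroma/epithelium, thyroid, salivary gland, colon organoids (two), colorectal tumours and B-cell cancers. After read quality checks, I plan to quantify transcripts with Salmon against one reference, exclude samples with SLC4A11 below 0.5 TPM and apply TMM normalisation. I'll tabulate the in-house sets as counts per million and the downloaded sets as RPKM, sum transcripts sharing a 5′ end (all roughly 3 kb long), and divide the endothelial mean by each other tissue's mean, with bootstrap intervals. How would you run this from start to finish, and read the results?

I'll check the units first. Counts per million corrects for depth, whereas RPKM also divides by length in kilobases. For a 3 kb transcript, identical expression could read as 300 CPM in endothelium and 100 RPKM elsewhere. Every ratio would be inflated about threefold, already beyond the twofold tolerance. TMM, summing transcripts and bootstrapping won't remove that factor.

Next I consider the filter. At 30 million reads, 0.5 TPM for this transcript represents roughly a few dozen reads, so lower values are informative. If eight samples sit at 0.1 TPM and two at 1, exclusion raises the mean from 0.28 to 1, understating enrichment about 3.6-fold. This would affect mainly the low-expressing tissues, so I can't count on it cancelling the unit error.

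Tissue is also confounded with dataset. Library preparation and RNA quality could plausibly shift a gene by roughly twofold even after common processing. That could explain a modest enrichment, but hardly a fiftyfold one.

I would therefore check read quality, run Salmon on everything against one reference with bias correction, and exclude samples only for poor quality, keeping low and zero SLC4A11 values. I'd import with tximport, sum transcripts by 5′ end and for the whole gene, and calculate TMM factors jointly. I'd then express every sample in one unit, such as TMM-adjusted RPKM using effective lengths, divide the means, and bootstrap biological samples within datasets. Agreement between the two endothelial sets, the two organoid sets and stable reference genes would give a rough check on technical variation that the intervals miss.

I'd expect strong endothelial enrichment, probably smaller against thyroid and salivary gland than against B-cell cancers. Where the denominator is nearly zero, I'd report a lower bound. Any ratios already calculated as CPM over RPKM need dividing by about three, and recalculating with the excluded samples restored.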